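A hearing researcher would naturally assume that a gene controlled by a "neuron-specific" switch, the synapsin promoter, is expressed only in neurons. Yet in the newborn gerbil's inner ear it can also label most inner hair cells, possibly because the local dose is high. Specificity is known only for the populations and conditions that someone has examined.

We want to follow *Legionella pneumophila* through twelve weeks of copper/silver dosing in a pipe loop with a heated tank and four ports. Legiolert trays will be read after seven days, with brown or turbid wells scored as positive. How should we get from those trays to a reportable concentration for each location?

A single sign of identity is being trusted in five habitats. Wherever something else can display that sign, it swells the target's total.

| Inner ear | Pipe loop |
|---|---|
| Promoter activity | Brown or turbid well |
| Neurons | *L. pneumophila* |
| Hair cells | Other bacteria that grow in the medium |
| Separate stains for each cell type | Species-specific PCR |

The mechanisms differ, but both errors credit the target with too much. In plumbing, another bacterium can colonize one port and saturate its trays repeatedly, imitating resistance to treatment, even while the tank gives true positives.

Build confirmation into every reading.

- Before discarding any tray, sample randomly chosen positive wells of both sizes under BSL-2 containment, and test them by species-specific PCR.
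- If all confirm, report the most probable number and how many wells were tested.
- If any fail, test the remaining positives and recalculate from confirmed wells, or report the tray as unquantifiable.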